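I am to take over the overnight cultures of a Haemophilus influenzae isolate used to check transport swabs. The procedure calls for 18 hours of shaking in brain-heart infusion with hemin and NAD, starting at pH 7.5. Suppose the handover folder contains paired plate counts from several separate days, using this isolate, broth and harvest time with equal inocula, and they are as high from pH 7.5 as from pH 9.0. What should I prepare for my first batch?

An overnight Haemophilus culture in near-neutral broth makes me think about lost yield. Rd KW20, shaken in this medium without added ornithine, ends up with only about a quarter as many viable cells at 18 hours from pH 7.5 as from pH 9.0. Acid accumulating with too little base to offset it is the chief suspect. Given an unfamiliar isolate, I would normally compare the two starts before settling on one.

But the folder, as supposed, already answers that question. The isolate, medium and timing match mine, the inocula are equal, and the result holds across days. These are also colony counts, so dead cells cannot be hiding a difference as they could in optical density readings. Near-neutral broth costs this isolate nothing relative to the alkaline version, and further titration would only add work.

I'll add hemin at 10 µg/ml and NAD at 2 µg/ml on the day, shake for the usual 18 hours, and plate to establish the dose on the swabs. My first batch stays at pH 7.5.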